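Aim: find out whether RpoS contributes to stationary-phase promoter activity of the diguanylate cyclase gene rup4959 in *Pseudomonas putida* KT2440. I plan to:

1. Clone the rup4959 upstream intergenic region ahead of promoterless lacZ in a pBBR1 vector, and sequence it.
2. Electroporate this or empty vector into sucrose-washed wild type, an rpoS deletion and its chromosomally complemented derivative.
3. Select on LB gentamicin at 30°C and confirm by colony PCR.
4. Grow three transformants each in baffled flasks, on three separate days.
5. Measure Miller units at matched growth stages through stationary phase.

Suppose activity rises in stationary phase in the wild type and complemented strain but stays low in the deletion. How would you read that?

The comparison rests on Miller units reporting promoter output similarly in all three strains. An rpoS deletion could reach stationary phase at a different time, but sampling at matched growth stages addresses that. Stable β-galactosidase can accumulate as growth slows, although slowing growth alone would produce a rise in the deletion too. KT2440 lacks a native lac system, and the empty vector measures background and vector read-through in each strain.

Plasmid copy number, cell size and survival deserve more thought, because RpoS could affect them and complementation would restore them along with any promoter effect. Modest differences in copy number or light scattering could change the apparent size of the induction, but are less plausible explanations for its absence. Poor survival matters chiefly during prolonged starvation, whereas this time course includes entry into stationary phase, when the strains should begin to diverge. The empty vector offers only a weak check on dosage, so the exact fold difference should not be taken as that of the chromosomal promoter.

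A secondary mutation or a polar effect of the deletion is made unlikely by restoration with chromosomal rpoS, which also avoids the sigma factor competition that multicopy complementation could cause. RpoS might act through another regulator instead of recognizing this promoter itself. That possibility does not undermine the aim, which asks only whether RpoS contributes. Likewise, the fusion need not report protein abundance or cyclic di-GMP levels to answer a question about promoter activity.

The work should go ahead as planned. The stated pattern would support, with good confidence, the reading that RpoS contributes directly or indirectly to stationary-phase activity of the cloned rup4959 promoter under these conditions. The risk that a general reporter effect explains the entire pattern appears small.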